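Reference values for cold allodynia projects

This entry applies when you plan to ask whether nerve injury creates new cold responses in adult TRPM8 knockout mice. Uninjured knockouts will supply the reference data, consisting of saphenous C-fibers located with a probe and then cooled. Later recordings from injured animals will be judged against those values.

1. Search reference filaments at 33–35°C with both the probe and ice passed just above the corium. Probing can overlook vigorous cold fibers already present without injury, which you could later mistake for new ones.
2. Ring each spot, verify a single unit, test it mechanically and cool it to about 7°C in 60 seconds. The overlooked class starts near 32°C, fades quickly and gives around three times the usual spikes.
3. Test these units from 34°C and 30°C in balanced order. Loss of the strong response from 30°C means prevalence sampled there needs repeating.
4. Base percentages on probed units, since ice selects for responders. Give ice findings as positive filaments over filaments tested.
5. Word the report to fit. You can safely write, "Prevalence in the mechanical sample may be an underestimate." Writing "Bath adaptation hid these fibers" on the strength of ice findings alone goes too far, as scarcity could also explain a miss.
6. Match baseline and effort so that groups are comparable. If ice adds fibers, begin by trying both searches at 33–35°C in every group.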